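A measurement that responds to several things overestimates whichever one receives all the credit, especially when that one is scarce.

Dye coupled to a preparation of virus-like particles illustrates this. Contaminating cell vesicles can take up most of it, probably owing to their different membrane proteins. Optimizing the reaction can brighten the preparation while leaving most of the intended particles without detectable label.

Likewise, iron oxide nanoparticles can partly dissolve during treatment with warm citric acid. Elemental analysis still registers the lost iron as particle mass, so magnetic heating per gram looks poor. The intact share varies, and must be measured for each batch.

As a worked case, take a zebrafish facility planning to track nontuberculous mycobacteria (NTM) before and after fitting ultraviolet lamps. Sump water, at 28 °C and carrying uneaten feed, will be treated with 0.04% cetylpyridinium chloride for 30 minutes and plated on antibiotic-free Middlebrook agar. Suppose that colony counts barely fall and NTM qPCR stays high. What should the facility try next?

The count accepts any survivor of a partial kill, and a richly populated sample can supply many. Feed-nourished bacteria would occupy the position of the vesicles or dissolved iron, swelling the apparent NTM and perhaps getting useful lamps rejected. The qPCR cannot identify colonies, and also detects dead cells.

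This remains a hypothesis for aquaria. In drinking water, however, heavy background can reduce confirmed NTM from the 75% or more typical of cleaner taps to under 10% of isolates in stagnant first draws.

The facility should first obtain heterotrophic plate counts, reading thousands per millilitre as a provisional warning. It should identify at least 10% of colonies, randomly chosen, by MALDI-TOF with a mycobacterial library, and adjust each sample by its own NTM fraction. Living competitors can also overgrow the target, which arithmetic cannot repair. Suspect samples should therefore be plated at several volumes, with an antibiotic-containing medium tried in parallel and checked for NTM recovery.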